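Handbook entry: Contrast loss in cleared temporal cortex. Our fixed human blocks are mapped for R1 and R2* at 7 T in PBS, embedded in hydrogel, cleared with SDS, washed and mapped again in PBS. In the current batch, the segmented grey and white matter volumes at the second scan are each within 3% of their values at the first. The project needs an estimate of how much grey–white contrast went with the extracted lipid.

1. Compare the volumes first. Clearing can swell tissue up to about threefold, which dilutes contrast and calls for another scan after shrinking in 47.5% 2,2′-thiodiethanol. These blocks are at baseline size, so use the PBS scans directly.
2. Calculate C = R(white) − R(grey) separately for each rate, because their sources differ.
3. Report 1 − C(cleared)/C(baseline) without correction, since buffer and volume both match.
4. Check adjacent tissue for iron loss and leftover lipid as usual, because SDS clearing may remove iron or leave white matter incompletely cleared.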